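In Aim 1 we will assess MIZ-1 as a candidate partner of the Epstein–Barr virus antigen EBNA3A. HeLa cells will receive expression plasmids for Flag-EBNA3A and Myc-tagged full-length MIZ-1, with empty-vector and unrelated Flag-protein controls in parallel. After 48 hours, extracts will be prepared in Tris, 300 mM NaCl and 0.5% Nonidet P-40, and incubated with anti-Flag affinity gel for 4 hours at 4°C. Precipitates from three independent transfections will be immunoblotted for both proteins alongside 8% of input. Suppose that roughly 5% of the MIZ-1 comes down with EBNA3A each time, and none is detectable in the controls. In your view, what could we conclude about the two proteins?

Your controls share the resin, tag and handling, so they account well for MIZ-1 sticking to beads or Flag. One thing that might not cancel is MIZ-1 abundance, because EBNA3A could raise expression from the cotransfected plasmid. However, turning an undetectable background into 5% recovery would take a large difference, which your input lanes would reveal. Your precipitated band should be about 60% as strong as the 8% input, comfortably within detection.

Both proteins associate with chromatin, so DNA or another protein could bridge them. Using 300 mM salt makes loose DNA-mediated association less likely, and nuclease treatment would check it. A protein bridge remains possible, but would still make them members of one complex.

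Overexpression in HeLa cells also favours binding that might be less extensive at natural concentrations in B cells. That would matter if you were claiming an endogenous complex or interpreting 5% as its natural occupancy. It does not undermine your aim of assessing a candidate, particularly when an unrelated overexpressed Flag protein recovers nothing.

You could conclude that EBNA3A and MIZ-1 associate specifically and reproducibly when coexpressed in human cells, in a complex that withstands fairly stringent extraction. Recovery of 5% is respectable for co-immunoprecipitation and supports MIZ-1 as a candidate partner. The natural next step is endogenous co-immunoprecipitation from EBV-transformed B cells, with purified proteins needed if you want to establish direct contact.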